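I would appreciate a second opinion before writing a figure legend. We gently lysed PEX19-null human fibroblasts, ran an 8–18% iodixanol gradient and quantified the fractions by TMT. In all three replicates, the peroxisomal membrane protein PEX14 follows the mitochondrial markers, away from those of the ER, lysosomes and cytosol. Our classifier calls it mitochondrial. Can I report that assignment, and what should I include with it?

You can report it as mitochondrial. Such a call would be doubtful in cells containing peroxisomes, because they can band close to mitochondria on this gradient. Finely stepped differential centrifugation may then distinguish the two better, probably by size.

Your cells lack PEX19, however, and therefore lack peroxisomes, including the empty membrane remnants found in matrix import mutants. No peroxisomal population is present to hide under the mitochondrial peak, so another fractionation scheme would have nothing to uncover. PEX14 is also known to reach mitochondria when peroxisomal membranes are absent.

Finish the analysis as usual. Normalise each profile to sum to one, and plot PEX14 over the mitochondrial markers for each replicate. Leave the peroxisome class out of the training set, since its usual markers will be degraded or located elsewhere. Report the assignment's confidence alongside the cross-validated mitochondrial F1 score.

Iodixanol separations differ between laboratories, so check your fractions with a routine marker blot and include it. State the genotype in the legend, because the assignment applies to these cells.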